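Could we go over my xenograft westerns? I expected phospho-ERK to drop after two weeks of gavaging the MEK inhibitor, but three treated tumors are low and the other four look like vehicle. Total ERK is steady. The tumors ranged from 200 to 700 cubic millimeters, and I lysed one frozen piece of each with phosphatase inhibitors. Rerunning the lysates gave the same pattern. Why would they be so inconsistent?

The likeliest cause is variable time between the last dose and harvest. With shorter-acting MEK inhibitors such as selumetinib, phospho-ERK can recover substantially within a day. Your rerun largely clears the blot itself.

In order, I'd check these:

- Dose timing or delivery may have varied. Compare the signal with harvest order, cage and dosing records. Suspensions settle, so mix before each gavage.
- The pieces may be unrepresentative. Larger tumors have poorly perfused regions, and mouse stroma contributes phospho-ERK too. Plot signal against volume, then lyse a second piece or stain sections.
- The pathway may have reactivated. Two weeks is plenty for feedback through receptor tyrosine kinases and RAF. Check whether the four high tumors also kept growing.
- Slow freezing or necrosis may have produced false lows. Check how the three low tumors were handled, and snap freeze viable tissue immediately next time.

The best discriminator is drug concentration in leftover tumor or plasma by LC-MS. Low drug in the four high tumors points to exposure, while comparable levels suggest reactivation. DUSP6 qPCR gives a cheap independent check on ERK output.

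Next time, stagger the final doses so every tumor comes out at the same interval, around two to four hours, and save plasma. Add three or four mice harvested on day three to separate initial inhibition from later adaptation.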